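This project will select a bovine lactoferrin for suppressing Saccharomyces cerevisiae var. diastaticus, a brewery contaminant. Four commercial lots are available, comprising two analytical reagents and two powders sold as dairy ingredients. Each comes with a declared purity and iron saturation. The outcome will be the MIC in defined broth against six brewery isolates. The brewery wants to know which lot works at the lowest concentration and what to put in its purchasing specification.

**Predictor.** Lots will be ranked in advance by fragment content. Purity multiplied by the unoccupied fraction of iron sites will not determine the ranking, because it misses fragments that may be much more active than whole lactoferrin. We provisionally expect intact material to have MICs 8 to 16 times those of fragment-rich, low-iron material, even when the intact material holds less iron.

**Characterisation.** Every lot, whatever its grade, will undergo SDS-PAGE at about 2 and 100 μg per lane, with the larger load revealing minor species. Material near 15, 20–30 and 50–60 kDa will be recorded and checked by MALDI-TOF.

**Treatments.** Each lot will supply untreated, depleted and loaded portions. Depletion will use one day of dialysis against pH 3 citrate and one against water. Loading will use ferric nitrilotriacetate at two irons per protein, followed by dialysis. Protein will be reassayed to correct for dilution. Iron measured by ICP-MS will be converted to percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).

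**Assay.** The twelve preparations will be run together, with a common medium and endpoint, up to 1,024 μg/ml. MICs beyond that limit will be reported as exceeding it.

**Contrasts.** The primary contrast will compare depleted lots to estimate the source effect. The secondary contrast will compare treatments within each lot to estimate the iron effect. Single twofold differences will be considered inconclusive.

**Interpretation.** Inactivation by iron will not be taken as proof that binding capacity sets potency, since loaded protein also resists proteolysis. Persistence through dialysis will not exclude fragments, which may be retained. Attributing activity to them will require size fractions or a controlled digest of intact protein.

**Limitations.** Support for the predictor is correlational and comes from few products, mainly with clinical yeasts. A fragment profile will enter the specification only if it tracks our MICs and activity is confirmed in beer.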